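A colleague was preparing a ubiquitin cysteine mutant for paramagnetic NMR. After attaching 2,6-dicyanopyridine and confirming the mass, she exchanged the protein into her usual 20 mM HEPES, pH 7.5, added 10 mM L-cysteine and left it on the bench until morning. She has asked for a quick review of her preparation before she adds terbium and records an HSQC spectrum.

She should hold back the terbium, because the binding site has probably not formed. Her conditions suit related cyanopyridine ligations, but protein-bound dicyanopyridine reacts far more slowly and needs salt. Without NaCl, a night in 10 mM cysteine can leave both nitriles untouched. Even with salt, the reaction tends to stop at one addition below 100 mM aminothiol.

She should repeat the incubation with **0.5 M cysteine and 300 mM NaCl together**, using 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP to prevent cystine precipitation. Once adjusted to pH 7.5, the mixture needs 30 minutes at 25 °C.

The finished product weighs 208 Da more than her dicyanopyridine conjugate, whereas 104 Da means a single addition. That check matters because the evidence for the salt effect is qualitative and limited to one protein. If conversion falls short, she should verify both concentrations before suspecting oxidation or waiting longer. Only complete product should return to low-salt buffer, where she can add about 0.6 terbium ions per tag.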